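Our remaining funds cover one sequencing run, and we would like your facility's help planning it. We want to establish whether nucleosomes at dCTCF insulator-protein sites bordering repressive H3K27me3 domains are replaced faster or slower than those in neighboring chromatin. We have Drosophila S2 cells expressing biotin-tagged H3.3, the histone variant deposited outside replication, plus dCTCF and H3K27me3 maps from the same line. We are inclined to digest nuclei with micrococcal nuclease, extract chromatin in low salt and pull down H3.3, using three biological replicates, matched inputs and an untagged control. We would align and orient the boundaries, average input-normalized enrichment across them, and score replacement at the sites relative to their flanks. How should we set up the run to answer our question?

Continuously expressed H3.3 reports a balance between deposition by replacement and dilution by replication. With a cell cycle near 24 hours, dilution runs at about 0.03 per hour, and the H3.3 fraction is roughly the replacement rate divided by the sum of both rates. Nucleosomes lasting one, two and twenty hours would reach about 97, 94 and 63 percent of maximum. A twofold difference between active regions thus shrinks to three points, small enough for local differences in variant choice to reverse. A 30-minute label would instead mark about 39, 22 and 2.5 percent, preserving the contrast.

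Extraction could distort the comparison further. Low salt typically releases a minority of chromatin, favoring accessible regions, while large protein complexes often remain insoluble. Matched input corrects for the amount recovered, but cannot show whether the missing nucleosomes behaved differently. If only a fifth dissolves, that selection could easily outweigh a difference of a few points.

Nucleosome depletion at dCTCF sites matters less, since input normalization corrects for occupancy. Depth is also sufficient. Thirty million fragments over a 140 Mb genome give about 100 per 500 bp, so pooling a few hundred boundaries brings counting error to around one percent, even with substantial depletion.

Replication would add background to a pulse, but only about two percent of the genome is copied in 30 minutes. In asynchronous cells that contribution is nearly uniform and should not change the ranking.

The proposed pull-down carries a serious risk of misranking replacement, so the run should measure newly made histones instead. Pulse methionine-starved cells with azidohomoalanine for 30 minutes, attach biotin by click chemistry, digest, and capture nucleosomes, washing away H2A, H2B and nonhistone proteins. Sequence three replicates with inputs and an unlabeled control, scoring each oriented flank separately. Use the untagged line, because biotinylated H3.3 would swamp the capture, and extract in about 600 mM salt to recover most chromatin. This is likely to resolve a twofold difference in either direction.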